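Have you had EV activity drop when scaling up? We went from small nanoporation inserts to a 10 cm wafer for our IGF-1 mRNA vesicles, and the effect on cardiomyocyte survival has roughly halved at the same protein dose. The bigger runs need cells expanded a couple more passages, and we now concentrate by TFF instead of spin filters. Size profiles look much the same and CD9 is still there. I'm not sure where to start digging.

Activity loss is common on scale-up, and my first suspect is that your TFF material contains more non-vesicle protein, so the same protein dose delivers fewer EVs. Size and CD9 wouldn't reveal that. Start by measuring particles, protein and IGF-1 mRNA in retained small and large preps, using DNase and no-RT controls to exclude plasmid.

1. If particles per microgram have fallen but copies per particle hold, the problem is purity. Compare the membrane cutoffs, and try 300 to 500 kDa with five to ten diafiltration volumes, or add size exclusion chromatography. Recovering activity at matched mRNA copies would confirm it.

2. If copies per particle have fallen, suspect uneven poration across the wafer. Check a fluorescent reporter at the centre and edge, and match cell density, plasmid per unit area and electrode gap to the inserts. Look for trapped bubbles and verify the delivered voltage, since a larger area draws more current. If collection now starts later or runs longer, restore the insert schedule, because mRNA loading can peak early and fade while particles keep coming.

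3. If loading is low despite even delivery, the extra passages may be responsible, especially with primary cells. Compare early and late passages on inserts. If age matters, thaw and pool more early vials to shorten expansion.

4. If purity and loading both hold, consider damage from pumping or longer processing. Lower the crossflow and transmembrane pressure, avoid foaming, and keep the material cold.

The most useful next experiment is to split one wafer harvest between TFF and spin filters, alongside an insert run from the same cells concentrated by spin filter. If spin filtering restores activity, work on the TFF. If only the insert prep works, work on the wafer. If all three are weak, suspect passage, provided an old good prep still works in that assay. Use three or four doses, because a twofold difference is hard to judge from one.

Meanwhile, parallel inserts can supply critical experiments. Also run an IGF-1 ELISA, since the spin filters may have retained IGF-1 protein that contributed to your original effect.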